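Dear Mira,

To learn whether macrophages multiply within a tissue, people measure division among cells bearing the marker F4/80. In the brown fat of chilled mice, dendritic cells bear it too, and probably provide most of that signal. A change of state can alter whom a familiar marker represents.

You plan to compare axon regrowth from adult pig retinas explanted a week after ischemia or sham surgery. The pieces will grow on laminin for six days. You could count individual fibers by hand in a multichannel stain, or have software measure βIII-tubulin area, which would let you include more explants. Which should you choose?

The automated route lets one marker speak for a cell type in an injured tissue, where other carriers may have become common. Your tubulin is the equivalent of F4/80, and your axons of the macrophages. Any counterpart of the dendritic cells would make ischemia seem to stimulate more regrowth than it does.

Rat retina has such counterparts. After ischemia, more Müller cells and astrocytes migrate out, and some express βIII-tubulin, enlarging the area without extra axons. In pig I can only suspect this, and co-staining both groups for the glial marker GFAP should settle it. Area would be usable if glia contributed negligibly in both.

Until then, choose counting. Code the slides, draw a line 200 µm from each explant, and score only the thin, tubulin-positive, GFAP-negative fibers that cross it, checking overlaps by confocal.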